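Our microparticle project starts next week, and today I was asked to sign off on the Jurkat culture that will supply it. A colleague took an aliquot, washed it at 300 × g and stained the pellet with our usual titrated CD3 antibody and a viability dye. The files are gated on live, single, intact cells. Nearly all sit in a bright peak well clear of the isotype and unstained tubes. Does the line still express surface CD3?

Seeing CD3 and an isotype in a microparticle project makes me check what was actually measured. When the events are shed particles, an antibody can stick without its antigen being present, and the isotype may stick less. A modest shift then proves little, and I would need the same antibody on identically prepared particles from CD3-negative cells.

Here the events are live, whole Jurkat cells. The question is also about those cells. This is routine phenotyping of an abundant, well-established T-cell marker with a titrated reagent, and dead cells and debris have been gated out. Background on shed particles has no bearing on that bright peak, so I have no reason to prepare control particles for this sign-off.

I will draw the gate using the existing controls, record the positive fraction and median fluorescence, and approve the culture. My entry will say that the line still expresses surface CD3. What its microparticles carry is a separate question for next week.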